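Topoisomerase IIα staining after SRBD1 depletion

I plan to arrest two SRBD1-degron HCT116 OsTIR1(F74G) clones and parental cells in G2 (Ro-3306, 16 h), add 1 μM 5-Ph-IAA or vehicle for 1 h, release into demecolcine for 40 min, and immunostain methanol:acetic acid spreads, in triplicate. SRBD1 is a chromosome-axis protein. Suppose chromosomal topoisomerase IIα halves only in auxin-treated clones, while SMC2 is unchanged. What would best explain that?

Let's start with what we measure: antibody bound to the topoisomerase IIα that remains on chromosomes after swelling, acid fixation and spreading. If SRBD1 had no bearing on it, we would expect treated and vehicle clones to match, since they share the arrest and fixation. The parental cells rule out an effect of 5-Ph-IAA alone, and two clones make a clonal quirk unlikely.

Could the spreads mislead us? Methanol:acetic acid extracts protein, and altered compaction could change brightness or antibody access. But we would need a twofold effect that appears only after depletion and spares SMC2 on the same axis. General extraction, poorer spreading or an earlier mitotic stage would be unlikely to do that. Selectively easier extraction remains possible, but that would itself suggest altered association with chromosomes.

Could we be degrading topoisomerase IIα along with its tagged neighbour? We would have to destroy about half of an abundant, untagged protein in under two hours. Degrons sometimes take tight partners with them, but loss on that scale is unlikely, and reduced synthesis would be too slow. A western for total topoisomerase IIα would check this easily.

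So our best explanation is that SRBD1 is needed to recruit or retain a full complement of topoisomerase IIα on mitotic chromosomes, while bulk condensin loading does not depend on it. We can't yet separate recruitment from retention, or say whether SRBD1 binds the enzyme directly or creates the chromatin structure it prefers.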